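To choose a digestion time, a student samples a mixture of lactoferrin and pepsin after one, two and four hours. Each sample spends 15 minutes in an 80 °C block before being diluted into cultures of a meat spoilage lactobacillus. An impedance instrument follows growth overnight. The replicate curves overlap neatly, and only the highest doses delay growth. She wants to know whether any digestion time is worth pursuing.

**1. Do these curves show that digestion yields little antibacterial activity?**

They do not, because every sample was also heated. Stopping pepsin with heat can leave a lactoferrin digest around twenty times less potent than stopping it at pH 8.0, and the replicates would all share that loss. The known heat tolerance of lactoferricin offers no assurance, since a crude digest may hold little of it. Larger fragments or cooperating peptides may do the work, and heat might unfold or aggregate them, although this is unproven.

**2. How should she repeat the experiment?**

She should incubate 5% (w/v) lactoferrin at pH 3.0 and 37 °C, with pepsin at 3% of the protein mass, sampling up to the standard four hours. The essential change is to stop each sample without heat, slowly stirring in 1 M NaOH until the pH holds at 8.0. This inactivates pepsin, whereas trypsin or chymotrypsin would need an inhibitor.

She should freeze-dry and assay each sample whole, since ultrafiltered fractions can be far weaker. Each run needs undigested lactoferrin and a salt-matched enzyme blank, with doses expressed as starting protein. One endpoint, such as at least 50% growth inhibition at a fixed time, should define every minimum inhibitory concentration (MIC). SDS-PAGE will reveal surviving lactoferrin, which can be as active as its digests or more so.

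**3. How can she tell whether heating mattered?**

The evidence covers too little ground to justify dividing her old values by twenty. She should split a digest, stop one half each way, equalise pH and salt, and divide the heated MIC by the unheated MIC. Ratios of at least four across independent digests suggest real damage, while twofold is within assay noise. Any promising digest then needs testing against the intended organisms in the food, including any later cooking.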